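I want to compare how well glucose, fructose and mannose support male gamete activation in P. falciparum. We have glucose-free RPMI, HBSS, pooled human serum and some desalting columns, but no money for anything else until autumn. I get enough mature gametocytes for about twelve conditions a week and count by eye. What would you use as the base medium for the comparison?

I'd use glucose-free RPMI with 0.1% human serum. Standard HBSS contains about 5.6 mM glucose, and 10% untreated serum adds roughly 0.5 mM, enough for full exflagellation by itself. With no serum, exflagellation can be erratic even with plenty of sugar. At 0.1%, serum should keep it steady while adding only about 5 µM glucose, far below the roughly 100 µM needed for a half-maximal response.

1. Freeze serum aliquots from one batch, and add 10 µL per 10 mL to all wash and activation media.
2. Make sure the base contains 25 mM HEPES and 2 g/L bicarbonate. Wash at pH 7.3 to 7.4, and activate in base freshly adjusted to pH 8.0, adding 100 µM xanthurenic acid if you have it.
3. Wash three times, quickly and strictly at 37°C, in base containing that arm's sugar at 10 mM. Activate promptly at about 22°C with the same sugar, since ATP falls without usable fuel.
4. Run glucose, fructose, mannose, no sugar and unwashed culture in duplicate. Use the last two slots for glucose with 10% serum, to check that 0.1% of your pool is enough.
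5. Stagger the starts and count ten fields at 20 minutes, with coded tubes and matched haematocrit. Repeat with three independent cultures, normalising to each day's glucose arm.

If the no-sugar arm stays active, try an extra wash to exclude carryover. If the glucose arm lags, try slightly more serum, or 10% serum desalted twice on columns equilibrated in glucose-free RPMI. Recheck both controls, since extra serum adds glucose and desalting might remove the unidentified helpful component.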